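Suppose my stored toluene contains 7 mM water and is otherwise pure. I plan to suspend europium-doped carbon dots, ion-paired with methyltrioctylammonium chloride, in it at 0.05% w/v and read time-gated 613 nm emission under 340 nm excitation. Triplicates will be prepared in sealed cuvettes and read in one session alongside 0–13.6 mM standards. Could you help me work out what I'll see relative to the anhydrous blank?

I start with what the 613 nm signal responds to. It is Eu(III) emission, and water near the ion drains the excited state through O–H vibrations, shortening its lifetime and lowering the gated intensity. The gate rejects scatter and the dots' nanosecond fluorescence, and toluene barely absorbs at 340 nm. Alcohols or peroxides could imitate water, but this solvent is otherwise pure. If it held no water, I would expect it to match the blank.

Could background moisture hide the response? The ammonium salt is hygroscopic, but the suspension contains only 0.5 mg/ml of solid. Even if that were 5% water, it would add roughly 1.4 mM, equally to samples and standards made from one stock. That could shift the baseline, but would hardly erase a 7 mM difference. Nor should the probe run short of water: at a rough 5% europium by weight, I have about 0.2 mM metal. My 7 mM, about 145 ppm by weight, is also well below toluene's saturation at roughly 25 mM, so I expect no droplets.

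Then I consider settling, aggregation or bleaching. To mislead me, these would have to change the signal by an appreciable fraction of the water response, and differently in samples and standards. The ion pairing is there to keep the dots dispersed, the suspension is dilute, and the readings are brief and made in one session in sealed cuvettes. Any aggregation caused by water itself would also occur in the standards. Drift should be minor, and rereading the blank at the end would reveal it.

I therefore expect lower gated 613 nm emission than in the anhydrous blank, matching a 7 mM standard near the middle of the calibration range. The percentage drop depends on these dots. If quenching follows a linear Stern–Volmer relation, blank intensity divided by sample intensity will lie about halfway between one and its value at 13.6 mM, and interpolation should return about 7 mM.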